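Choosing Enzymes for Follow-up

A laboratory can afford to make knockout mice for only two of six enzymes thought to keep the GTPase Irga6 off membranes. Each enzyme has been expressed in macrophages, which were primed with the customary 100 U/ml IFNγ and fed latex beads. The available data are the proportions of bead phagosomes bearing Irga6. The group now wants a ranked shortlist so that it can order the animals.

Ranking on these proportions could discard the best candidate. Heavy priming may supply more Irga6 than an enzyme can handle, while yes-or-no scoring treats thin and thick coats alike. First dilute the cytokine until control loading is just reliably detectable, which may require several hundredfold less. At that dose, and others on the rising curve, select phagosomes by phase contrast and quantify their Irga6 fluorescence above background. Calculate 1 − (mean enzyme intensity / mean control intensity) for each dose and experiment. Build the shortlist from these reductions and their confidence intervals.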